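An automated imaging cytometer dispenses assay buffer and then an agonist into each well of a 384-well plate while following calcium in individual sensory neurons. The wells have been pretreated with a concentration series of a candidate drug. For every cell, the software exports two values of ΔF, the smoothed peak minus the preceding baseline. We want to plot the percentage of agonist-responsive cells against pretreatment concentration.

Suppose the dispenser's jet activates a fraction p of cells with amplitude A. Neglecting noise, buffer ΔF has mean pA and standard deviation A√(p(1−p)). The conventional threshold is therefore

`T = mean + 3 SD = A[p + 3√(p(1−p))]`

At p = 0.1, T equals A, an entire response. If the drug increases mechanical excitability, T can rise with dose and bend the responder curve downward despite sensitization.

When p is zero, though, mean + 3 SD usefully tracks local noise. We should thus retain it per well and bound it with a constant that treatment cannot influence. Fix C beforehand, above pooled untreated buffer noise and below clear agonist responses, at constant acquisition settings. Count agonist ΔF above

`min(T, C)`

Then estimate p separately as the fraction with buffer ΔF above C.

This argument assumes separable noise and signal, and does not prove the rule optimal. Vary C and inspect noisy wells for false positives. The jet also accompanies the agonist, so check buffer-negative cells and confirm with an antagonist.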